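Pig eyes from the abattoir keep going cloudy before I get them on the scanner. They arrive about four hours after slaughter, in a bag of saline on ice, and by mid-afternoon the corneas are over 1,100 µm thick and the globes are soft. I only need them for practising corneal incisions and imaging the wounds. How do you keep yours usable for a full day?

Take them out of the saline, because soaking swells the cornea. Ask for unscalded eyes, packed cornea up on damp gauze in a sealed pot, and keep them at about 4 °C without touching the ice. Take out one at a time.

To thin a swollen cornea, soak it in 15 to 20% dextran in PBS for 30 to 60 minutes, aiming for roughly 800 to 900 µm. If the haze persists, scrape off the epithelium. Eyes that arrive white were probably scalded and won't recover.

For firmness, run a saline line through a 25G needle into the vitreous, with the fluid level 25 cm above the eye (about 18 mmHg). Wet the surface every few minutes, and wick off the excess before scanning so it doesn't hide the wound.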